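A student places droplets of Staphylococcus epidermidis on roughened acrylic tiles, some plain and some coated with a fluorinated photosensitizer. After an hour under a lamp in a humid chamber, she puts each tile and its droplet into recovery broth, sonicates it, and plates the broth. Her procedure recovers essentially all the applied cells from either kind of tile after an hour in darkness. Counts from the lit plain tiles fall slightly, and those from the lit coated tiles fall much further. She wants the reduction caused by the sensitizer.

Question 1. When would subtracting the loss on plain tiles be misleading?

Answer. It can mislead when only the surrounding liquid is counted, so that attached cells appear to have died. A fluorinated coating can nearly eliminate the adhesion seen on rough plastic. Subtraction then removes a loss that the coated surface never had and understates killing.

Question 2. Does that concern apply to her counts?

Answer. No. She recovers cells from the tile as well as the droplet, and recovery is essentially complete for both surfaces. A living cell is counted whether or not it had attached. The small loss on lit plain tiles reflects light or heat, to which both groups were exposed.

Question 3. How should she calculate the result?

Answer. She should make the usual subtraction. Using at least three tiles per group under matched conditions, she calculates L = log10(cells applied / viable cells recovered) for each. She then reports mean L(coated, lit) − mean L(plain, lit), with its uncertainty, assuming that the two sources of killing act independently.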